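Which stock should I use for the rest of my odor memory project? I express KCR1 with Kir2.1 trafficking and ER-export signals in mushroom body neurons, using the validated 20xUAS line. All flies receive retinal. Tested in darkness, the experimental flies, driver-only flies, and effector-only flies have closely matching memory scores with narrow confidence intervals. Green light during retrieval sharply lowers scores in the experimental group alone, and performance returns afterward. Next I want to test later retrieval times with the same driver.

Keep your 20xUAS stock and run the later retrieval tests as planned.

The reason to change would be a line that disturbs behavior before you activate it. Strong expression of an opsin with trafficking and export signals sometimes does this. Aion with those signals can impair larval behavior at 20xUAS, which is why it is best started at 5xUAS. Such a line may still respond significantly to light, but its lowered starting point makes the neurons seem less important than they are.

Your retinal-fed flies remember as well in darkness as both genetic controls, so that problem is absent from your assay. The validated 20xUAS line is also the proper starting point for KCR1. A 5xUAS version is untested, and it could cost you inhibition, since KCR1 sometimes silences incompletely even at 20xUAS.

At each retrieval time, test all three genotypes with and without green light. Calculate the lit score minus the unlit score for each, and ask whether the experimental flies drop more than either control. Report that extra drop with its confidence interval.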